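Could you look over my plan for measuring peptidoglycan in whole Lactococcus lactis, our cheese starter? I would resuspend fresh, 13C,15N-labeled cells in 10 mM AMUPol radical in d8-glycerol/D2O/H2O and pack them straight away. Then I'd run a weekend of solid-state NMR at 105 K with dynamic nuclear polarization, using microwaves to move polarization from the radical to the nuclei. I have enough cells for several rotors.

Make sure the cells themselves are enhanced before committing the weekend. In frozen-then-thawed, dialyzed Aspergillus fumigatus mycelium, simple mixing yields no gain, and grinding in radical solution yields about thirtyfold. Should your cells have the same problem, resuspending them would forfeit the benefit.

Acquire carbon cross-polarization spectra of one rotor with and without microwaves, changing nothing else. Take the on/off intensity ratio on cell signals clear of glycerol, such as the wall sugar peaks near 100 ppm.

If that ratio meets your needs, carry on. Otherwise, grind a matched portion in the radical solution for 10–15 minutes and measure it again. Compare conventional spectra from before and after as well, since shifted or broadened peaks would warn of damage.

The scientist replied, "If the ratio is low, can I count on grinding to fix it?"

"No, it's proven for that fungal preparation, and for your bacteria it's just the first thing to try. Adopt it if it gives enough gain and preserves your peaks. If the gain stays low, test your radical stock and microwaves on a standard."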